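A hasty reader concludes that the DNA vector yielding more fluorescent cells enters more cells. Yet a brighter reporter protein alone can raise the count, probably because it lifts weakly expressing cells above their natural glow. A fair comparison gives both vectors the same reporter.

Similarly, yeast mutants that gain little volume before committing to division seem to lack a brake. But volume gain depends on growth rate as well as waiting time, so slow growers are flagged despite normal timing.

Both scores answer to a second quantity, whose effect is credited to the first.

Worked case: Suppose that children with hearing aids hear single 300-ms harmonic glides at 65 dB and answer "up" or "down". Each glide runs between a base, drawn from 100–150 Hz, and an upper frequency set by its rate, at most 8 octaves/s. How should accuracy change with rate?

Steeper glides here are also higher, and height may feed the answer as brightness feeds the cell count. Implant users tend to call high sounds "up", even with a randomised base. For hearing aids this is a suspicion: rises should improve with rate while steep falls stall or worsen, mimicking poor sensitivity.

Plot each direction's accuracy against base frequency and rate. Opposite slopes against base, or worsening steep falls, indicate reliance on height. To equalise height, play a reference, then its copy and its reversal in random order, all spanning one range, and ask which differed from the first.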